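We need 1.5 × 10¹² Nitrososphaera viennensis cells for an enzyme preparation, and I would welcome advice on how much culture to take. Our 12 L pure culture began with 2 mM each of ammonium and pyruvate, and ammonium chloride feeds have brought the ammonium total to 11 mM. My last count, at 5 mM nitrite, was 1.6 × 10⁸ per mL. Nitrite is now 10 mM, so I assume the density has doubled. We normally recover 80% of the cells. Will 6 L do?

Six litres will probably leave you well short. Your feeds raised ammonium without raising pyruvate, which is used up as it neutralizes peroxide from the cells. Under those conditions, numbers can stall just under 2 × 10⁸ per mL while nitrite accumulates as though all were well.

1. Count the culture today. Fluorometric measurement of extracted DNA also works if you have calibrated it against qPCR.
2. If you can wait, add 3.5 mM pyruvate to reach 5.5 mM, half of all the ammonium supplied. Little ammonium remains, so further growth will need another feed, again with one mole of pyruvate per two of ammonium.
3. Verify recovery with fresh counts, since this proportion rests on limited evidence. Look for bacteria too, as pyruvate favors contaminants.
4. If you must harvest now without counting, use your last measured density. The volume is 1.5 × 10¹² ÷ (1.6 × 10⁸ × 0.8), or about 11,700 mL, which is essentially the whole vessel.

Next time, put pyruvate in the feed from the beginning.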